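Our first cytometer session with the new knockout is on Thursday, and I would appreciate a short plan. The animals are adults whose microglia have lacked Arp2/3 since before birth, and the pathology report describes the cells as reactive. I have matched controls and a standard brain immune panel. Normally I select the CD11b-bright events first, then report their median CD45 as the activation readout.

Reverse your gating order. Start from live CD45-positive singlets, exclude lymphocytes, monocytes and neutrophils, and only then look along the complete CD11b axis, using a fluorescence-minus-one tube for background. Such microglia can divide into bright and very dim CD11b populations, so your usual first gate could lose the most affected ones. If both appear, report the dim cells as a share of the two combined. Both can stay CD45-low, which would not contradict the pathology report. This pattern has not been widely tested, so let your matched controls show what has shifted.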